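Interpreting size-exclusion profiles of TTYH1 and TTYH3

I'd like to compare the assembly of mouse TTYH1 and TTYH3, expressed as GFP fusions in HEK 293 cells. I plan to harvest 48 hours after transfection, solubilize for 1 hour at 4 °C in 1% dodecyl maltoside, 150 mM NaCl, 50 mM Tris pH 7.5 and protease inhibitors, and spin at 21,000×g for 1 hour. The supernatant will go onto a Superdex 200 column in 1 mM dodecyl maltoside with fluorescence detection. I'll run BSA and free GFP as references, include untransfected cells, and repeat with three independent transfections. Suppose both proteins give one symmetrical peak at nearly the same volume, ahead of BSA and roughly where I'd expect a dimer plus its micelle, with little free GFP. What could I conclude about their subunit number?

Elution volume reports the hydrodynamic size of protein, glycan and detergent together. Each fusion is roughly 75–85 kDa before glycosylation, and bound detergent could add roughly 70–150 kDa. Even a monomer would therefore run ahead of BSA. A dimer is a reasonable reading of the position, but BSA and GFP cannot calibrate it, and an elongated monomer is not firmly excluded.

The larger issue is whether the extracted particle is the one present in cells. Solubilization uses about 20 mM dodecyl maltoside, over a hundred times its critical micelle concentration. This replaces surrounding lipid and greatly dilutes proteins previously confined to a membrane, with hours available for dissociation. Although this mild detergent preserves many complexes, a tetramer made of two stable dimers joined by weak or lipid-dependent contacts could separate completely. It would give exactly the same symmetrical peak as a native dimer. Related proteins could share that weakness, so their agreement offers little protection, and repeat transfections would reproduce it. Little free GFP shows only that the fusions are largely intact.

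The supportable conclusion is that TTYH1 and TTYH3 form similarly sized, fairly homogeneous particles in dodecyl maltoside, most likely dimers. Their subunit number in the membrane remains undetermined and could be higher. Light scattering with protein–detergent conjugate analysis on purified material would establish the extracted mass. Assembly in cells needs a measurement made before solubilization, such as intact-cell cross-linking or single-molecule photobleaching at low expression, with known dimeric and tetrameric membrane proteins as references.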